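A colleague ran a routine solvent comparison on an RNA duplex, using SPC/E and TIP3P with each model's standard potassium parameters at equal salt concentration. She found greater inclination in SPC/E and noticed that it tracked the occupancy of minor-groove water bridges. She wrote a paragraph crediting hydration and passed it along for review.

The conclusion is premature, because the potassium changed along with the water. The SPC/E version binds more at phosphates and in the major groove despite equal concentration, making it the likely main cause. Correlation with bridges cannot separate these explanations. She should rerun each water with the other's ion parameters, keeping box size and ion numbers fixed, and count cations within about 3.5 Å of the RNA. If binding and inclination follow the ion set, the paragraph should credit ions for that share. Existing evidence is narrow, so her own controls should decide.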